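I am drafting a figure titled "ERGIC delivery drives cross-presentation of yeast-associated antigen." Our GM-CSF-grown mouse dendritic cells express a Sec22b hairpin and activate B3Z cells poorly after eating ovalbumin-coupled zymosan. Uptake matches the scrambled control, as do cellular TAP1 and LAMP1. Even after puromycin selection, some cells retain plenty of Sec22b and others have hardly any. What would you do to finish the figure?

Put that variability to work. Label Sec22b together with IRAP and syntaxin 6, image both cultures under identical, nonsaturating conditions, and graph each marker versus Sec22b with one point per cell.

Your controls would miss a near-total disappearance of storage endosomes, which can follow this knockdown. IRAP deficiency is enough to accelerate phagosome maturation and blunt cross-presentation, so soften your title if Sec22b-poor cells lack both markers. Normal levels argue against that rival explanation. Since the effect has only been described with one hairpin, verify any loss in Sec22b knockouts.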